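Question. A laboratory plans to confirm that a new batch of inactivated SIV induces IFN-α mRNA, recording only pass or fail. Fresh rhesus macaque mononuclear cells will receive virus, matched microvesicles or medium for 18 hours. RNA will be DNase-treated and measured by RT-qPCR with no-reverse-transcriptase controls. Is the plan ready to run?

Model answer. Genomic DNA is the obvious worry with intronless interferon genes, but the DNase and controls address it.

A lone late sample also invites suspicion, because early effects can be erased. Genes initially held back by a protein-synthesis inhibitor, for example, can catch up, probably through stress signalling and lost feedback.

For that to spoil this test, induction would have to disappear by harvest. It does in sooty mangabeys, whose expression is strong at 2 hours but returns to baseline overnight, which is why staining their cells calls for brefeldin A at about 2 hours.

These cells, however, are from macaques, whose expression peaks around 4 hours and remains elevated. A pass does not require the peak value. Run the plan as written, comparing virus with both controls at 18 hours.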